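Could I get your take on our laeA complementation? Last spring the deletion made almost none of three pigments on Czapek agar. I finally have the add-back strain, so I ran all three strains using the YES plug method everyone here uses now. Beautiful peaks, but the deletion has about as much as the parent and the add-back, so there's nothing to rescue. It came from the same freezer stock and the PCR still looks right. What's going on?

My best bet is the change of medium. YES can bypass the need for LaeA, so the medium with the best peaks can hide the phenotype. In Aspergillus niger, the pigments asperrubrol and atromentin need LaeA on Czapek yeast autolysate agar but are made without it on YES. The richer medium may switch them on by another route, though the mechanism is unknown and your pigments need checking directly. Your add-back hasn't yet been tested where there was a defect to rescue.

Grow all three strains in triplicate on Czapek and YES side by side, copying last spring's recipe, inoculum, temperature, light and harvest day. Extract both sets the same way, and read the outcome like this:

1. If the deletion is low only on Czapek, the phenotype depends on the medium. Score complementation there, and report the YES result alongside it.

2. If it looks pale on Czapek but the peaks are unchanged, you are probably measuring different compounds or sampling differently. Match retention times and UV spectra to last spring's data, and repeat the old extraction. Dilute any extracts that saturate the detector, since that can hide a difference.

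3. If it makes pigment on both, check the Czapek ingredients, especially trace metals, and then the strain. A deletion junction PCR can look right in a mixed culture, so test single spore isolates with primers inside laeA. If they lack the gene and still make pigment, go back to the earliest stock or an independent deletion, as a suppressor is possible.

I wouldn't rebuild any strains before seeing those Czapek plates.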